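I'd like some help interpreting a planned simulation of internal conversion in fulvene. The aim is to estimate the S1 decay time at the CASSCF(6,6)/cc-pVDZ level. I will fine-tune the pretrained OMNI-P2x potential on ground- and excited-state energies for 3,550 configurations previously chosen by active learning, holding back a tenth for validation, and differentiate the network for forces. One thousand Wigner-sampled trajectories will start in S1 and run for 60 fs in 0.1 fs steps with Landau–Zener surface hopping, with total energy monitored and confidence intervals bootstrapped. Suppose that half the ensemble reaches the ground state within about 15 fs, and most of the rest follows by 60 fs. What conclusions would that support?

The main question is whether the decay reflects the CASSCF surfaces or errors in the fitted ones. You are training on energies alone, and Landau–Zener probabilities are sensitive to the size and curvature of the gap near its minimum. Energy conservation checks the propagation, but a wrong surface can conserve energy too.

To overturn the result, the fit would have to misplace the crossing region or substantially distort the path towards it. That seems unlikely here, provided the held-out errors are small, including at narrow gaps. You have about 3,200 training geometries selected by active learning, a pretrained starting point and a molecule of only twelve atoms. The early motion is also simple, since excitation drives a strong lengthening of the exocyclic C=C bond along with ring bond rearrangement. Such stretches have periods of roughly 20 to 25 fs, so reaching the crossing in about half a period fits your timescale. Modest gap errors would mainly alter the fraction hopping on each passage, with less effect on when those passages occur.

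The 0.1 fs step resolves this motion well. With 1,000 trajectories, the 95% sampling interval at half population is about ±3 percentage points, although this excludes errors in the fit and hopping scheme. The decay will probably show an initial delay followed by steps, so the half-decay time is a better summary than an exponential lifetime, which would nominally be about 22 fs.

The result would support ultrafast internal conversion with an S1 half-decay time of about 15 fs, largely complete by 60 fs, as an estimate for CASSCF(6,6)/cc-pVDZ surfaces with Landau–Zener hopping. It is consistent with an easily accessible conical intersection, with much of the population transferring on the first approach and the remainder on later passages. Report that time with its bootstrap interval and the full population curve.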